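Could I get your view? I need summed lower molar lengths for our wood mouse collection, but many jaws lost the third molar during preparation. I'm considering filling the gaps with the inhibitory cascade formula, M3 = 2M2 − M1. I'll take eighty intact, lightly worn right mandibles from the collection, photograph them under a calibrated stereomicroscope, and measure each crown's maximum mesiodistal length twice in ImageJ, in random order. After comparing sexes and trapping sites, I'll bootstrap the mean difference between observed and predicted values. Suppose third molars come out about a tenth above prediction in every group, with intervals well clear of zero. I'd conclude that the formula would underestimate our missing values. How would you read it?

Two things stand between your comparison and the missing teeth: what the formula describes, and which jaws remain available to test it. The inhibitory cascade is normally expressed in crown areas, so it need not hold for lengths, particularly with the elongated first molar of a mouse. That would matter if you were testing the developmental model. You are asking only whether this formula predicts lengths in your collection, and you measure that directly.

Measurement error is amplified because the second molar is doubled, but random error widens the scatter without shifting the mean of a linear prediction. A shared calibration error scales observed and predicted values alike. Using lightly worn teeth limits distortion from wear, and using only right mandibles avoids counting an animal twice.

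The most serious alternative is that small third molars fall out more readily, leaving larger ones in your intact sample. To erase your result, though, the lost teeth would have to average roughly nine percent shorter than retained teeth with the same predicted length. If third molar length varies by roughly five or six percent among individuals, that requires very strong sorting by crown size. Loss also depends on maceration, handling and root development, and crown length is fixed before eruption. Selective loss could therefore alter the size of the shortfall, but is unlikely to remove it. Agreement across sexes and sites also argues against one unusual subgroup driving it.

I would go ahead as planned and, given that result, accept your reading that the formula is likely to underestimate the missing third molars, and hence the summed lengths by a smaller proportion. I am fairly confident of the direction, though less sure that the shortfall in the lost teeth would be exactly the same size.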